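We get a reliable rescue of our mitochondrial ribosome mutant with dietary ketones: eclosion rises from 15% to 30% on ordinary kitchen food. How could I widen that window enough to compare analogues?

I would start with the dose and the food.

1. Find the best dose. For beta-hydroxybutyrate, try 0, 5, 10, 25, 50 and 100 mM from hatching, added below about 50°C. Match sodium and pH, and include wild types to reveal toxicity.
2. Get the recipe. Kitchen food usually contains Nipagin (Tegosept) and propionic acid, and sometimes antibiotics. Both preservatives can burden mitochondria, and tetracyclines and chloramphenicol inhibit mitochondrial ribosomes directly. Nipagin can mask a supplement's benefit in flies with damaged mitochondria, though whether it limits ketone rescue is uncertain. Compare food with and without additives, each with and without ketone, in mutants and wild types. Use fresh food and bleached embryos to limit spoilage, treating all arms alike. Keep whichever gives the largest gap. If untreated mutants recover and the gap closes, the ketone was partly offsetting the food.
3. Vary the diet at the best dose. Cross 5% and 10% yeast with 2%, 5% and 10% sugar, since mitochondrial translation mutants can be sensitive to sugar. Aim to raise treated survival, as a 15% baseline leaves little room below. If diet does nothing, compare 22°C with 25°C.
4. Cut the noise. Transfer 30 to 40 genotyped first instars into each vial, which removes competition from healthier siblings and gives a true denominator. Count until eclosion stops, because mutants often emerge days late.
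5. Take more from each vial. Record pupariation, time to eclosion and adult climbing, any of which may separate compounds better than eclosion alone.

For the comparison, run each analogue at three or four doses, with vehicle and your current ketone in every batch. Match ketone equivalents and stereochemistry, since esters may release more than one equivalent and racemic salts are only half the natural form. If an analogue fails on food containing Nipagin and also lowers wild-type survival, retest it without the preservative before rejecting it.

If the window stays narrow, numbers will still resolve large differences. Distinguishing 15% from 30% takes about 120 larvae per group at 80% power, while 30% versus 40% takes about 360. Allow extra for vial variation, spread the work over three food batches, and treat the vial as your replicate.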